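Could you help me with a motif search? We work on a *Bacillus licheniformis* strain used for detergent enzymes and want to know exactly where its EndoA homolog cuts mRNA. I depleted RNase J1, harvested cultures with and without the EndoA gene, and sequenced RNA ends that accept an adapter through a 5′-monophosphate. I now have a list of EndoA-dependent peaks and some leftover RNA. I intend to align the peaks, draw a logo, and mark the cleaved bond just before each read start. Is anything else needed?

Yes, you need to locate that bond independently. EndoA leaves a 5′-hydroxyl, so its immediate products cannot enter your library. In *B. subtilis* without RNase J1, an unknown activity takes off two nucleotides and leaves a monophosphate. The first nucleotide after the cut, +1, stays nearly empty while +3 peaks. Your logo could look convincing with the bond marked two positions too far downstream. Your deletion control cannot reveal this, because trimmed ends also depend on EndoA.

That offset is not established in your species, so measure it as follows.

First, use the leftover RNA for end-enriched sequencing with cDNA circularization, which captures either end chemistry. A kinase-treated ligation library should recover +1 too.

Next, map the upstream fragments' 3′ ends, dephosphorylating before ligation and ideally using cells deficient in 3′ exonucleases.

Finally, align your logo where those ends meet, and plot your existing peaks against that junction. Peaks at +3 support the same trimming, and additional ones further downstream may reflect repeated trimming from a single cut.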